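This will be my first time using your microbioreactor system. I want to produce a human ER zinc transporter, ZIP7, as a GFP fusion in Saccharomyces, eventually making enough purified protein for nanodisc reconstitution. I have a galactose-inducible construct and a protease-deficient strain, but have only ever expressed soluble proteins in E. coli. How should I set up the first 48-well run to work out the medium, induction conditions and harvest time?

I'd run 14 conditions in triplicate, plus three uninduced and three empty vector wells. Test selective SC and buffered double-strength SC, each with 0.5 or 2% galactose added at OD 0.6, 1.5 or 3. For the last two conditions, add 2.5% DMSO to each medium with 2% galactose at OD 0.6.

Start at OD 0.12 in 2% raffinose with 0.1% glucose, since leftover glucose blocks induction. Use about 1 mL at 30 °C and 1,000 rpm, depending on the plate, and follow biomass and GFP for 48 hours after induction.

Sample at 12, 22 and 36 hours for in-gel fluorescence, without boiling, because free GFP also glows. Retest the winners at 20 to 25 °C, and choose by fluorescence size exclusion in DDM/CHS before scaling up.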